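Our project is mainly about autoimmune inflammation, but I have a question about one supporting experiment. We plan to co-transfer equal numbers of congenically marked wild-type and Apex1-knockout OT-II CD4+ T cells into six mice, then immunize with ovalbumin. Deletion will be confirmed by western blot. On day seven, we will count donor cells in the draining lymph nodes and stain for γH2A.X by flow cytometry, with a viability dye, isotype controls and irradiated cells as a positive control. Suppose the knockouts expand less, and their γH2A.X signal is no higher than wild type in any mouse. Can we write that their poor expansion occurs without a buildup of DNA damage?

Let's start with what would make the measurement trustworthy. Co-transfer gives both genotypes the same antigen and environment, the western confirms deletion, and irradiated cells show that the stain can detect a response. With six paired comparisons all showing no increase, we have reasonable grounds to say that γH2A.X is not elevated in the cells we recover.

Now we ask what damage we expect without Apex1. It is the main endonuclease that cuts abasic sites during base excision repair, so the first lesion to accumulate should be the uncut abasic site. γH2A.X mainly reports signaling from double-strand breaks and stressed replication forks. An abasic site leaves the backbone intact and need not trigger it. Indeed, losing Apex1 removes one route by which base damage becomes strand breaks. Our knockouts could therefore carry a heavy lesion burden with an ordinary γH2A.X signal, and the irradiated control would still look perfect, because radiation makes breaks directly. We should bear in mind that findings on how γH2A.X responds to Apex1 loss vary from lab to lab.

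We might object that abasic sites stall forks and should eventually raise γH2A.X anyway. They can, but that requires replication, and the sites can also be shielded or bypassed. Cells that have stopped cycling may show little signal, while proliferating wild-type T cells have appreciable γH2A.X of their own. By day seven, the worst-affected knockouts may also have died and been cleared or excluded by our viability gate. So we cannot count on this indirect route to reveal the damage.

The proposed sentence thus runs a serious risk of being wrong, since it rules out the very lesion this knockout is most likely to accumulate using an assay that does not measure it. For a supporting experiment, we can simply narrow the claim: "Apex1-deficient OT-II cells expanded less than co-transferred wild-type cells, without a detectable increase in γH2A.X among viable cells on day seven." We would need to measure abasic sites in sorted donor cells only if our argument depends on the defect being independent of DNA repair.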